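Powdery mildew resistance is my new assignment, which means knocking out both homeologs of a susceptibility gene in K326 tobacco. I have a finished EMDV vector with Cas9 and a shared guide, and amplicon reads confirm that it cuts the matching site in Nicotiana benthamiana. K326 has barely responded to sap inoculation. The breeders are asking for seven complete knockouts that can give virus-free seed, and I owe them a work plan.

Since rubbing fails, I will let a grafted N. benthamiana shoot pass the vector to K326. The choice with the largest payoff is using K326 as the rootstock. A tobacco scion looks like the natural phloem sink, but I would be giving up something like two thirds of the editing, probably through patchier infection. This has had little testing, so I will sequence a few inverted grafts alongside.

Everything stays in insect-proof containment, in this order.

1. I match stems of healthy plants aged six to eight weeks. I behead the K326, retain several leaves with buds, slit the stem about 1 cm, and wrap in an N. benthamiana wedge.
2. I allow seven days of healing at 27°C, 80% humidity and continuous light, followed by growth at 25°C on 16-hour days.
3. I rub two leaves of the healed scion with fresh sap from infected N. benthamiana and rinse them.
4. I watch for scion symptoms near week two and tobacco symptoms near week four, without pruning the side shoots.
5. Near week five, I take young, symptomatic K326 leaves and score each homeolog as indel reads over total reads.
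6. I sterilize discs from the top-scoring leaves and grow them for four to six weeks on Murashige and Skoog medium plus 1 mg/L benzylaminopurine, with no selection. Rooting takes about three more weeks without hormone.
7. I genotype all four alleles and test each plant for virus by RT-PCR.
8. I self the knockouts, infected or not, because seed should shed the virus. I verify that, and verify inheritance in case a parent was chimeric.

My promise to the breeders cannot rest on the leaf score alone. Uninfected cells seem to have the advantage in culture, so leaves at 70% would give only about 35% edited plants, and fewer with every allele disrupted. With well-edited leaves, a cautious knockout estimate is one in seven. Seven knockouts then take about 49 regenerants, and I will budget for 70.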